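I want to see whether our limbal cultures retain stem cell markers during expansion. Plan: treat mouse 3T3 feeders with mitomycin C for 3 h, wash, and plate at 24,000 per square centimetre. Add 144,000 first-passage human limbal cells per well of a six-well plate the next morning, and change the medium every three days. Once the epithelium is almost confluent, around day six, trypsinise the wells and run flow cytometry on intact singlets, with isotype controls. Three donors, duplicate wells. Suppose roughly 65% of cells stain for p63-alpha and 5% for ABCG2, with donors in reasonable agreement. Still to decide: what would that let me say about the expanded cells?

Your cytometer counts fluorescent cells of either species, and mitomycin-treated feeders can pass an intact-singlet gate. You plate about 230,000 per well, initially outnumbering the human cells. However, they cannot divide, and expanding colonies displace them, with many lost at medium changes. Against roughly a million epithelial cells near confluence, even complete retention would make them about a fifth of the harvest, and a few to ten percent is more likely. They should be p63-negative, so 10% contamination would mean that 65% overall represents about 72% of human cells. That leaves the interpretation intact, and feeders could not produce this result if the epithelium had lost p63.

The 5% ABCG2 figure has less margin. Large, arrested feeders are autofluorescent, but that also appears in your isotype tubes, so it should not create a 5% excess over them. Recognition of mouse Abcg2 would escape that control, but it requires a cross-reactive antibody and appreciable expression in the remaining feeders. With a human-specific clone, that is unlikely. A stained feeder-only well would check it cheaply, and a species marker would give you exact human percentages.

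The other question is what you would see if true stem cells were scarce. Proliferating transit-amplifying cells also express p63-alpha in culture, so staining could remain widespread. That limits a claim about stem cell numbers, though your question concerns markers.

You could therefore say that, across three donors, the expanded cultures retain limbal stem and progenitor markers, with about two-thirds of harvested cells positive for p63-alpha and a small ABCG2-positive subset. Residual feeders probably make those percentages slightly conservative. Saying that the proportions were unchanged during expansion would need a starting measurement, and counting functional stem cells would need a clonal assay.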